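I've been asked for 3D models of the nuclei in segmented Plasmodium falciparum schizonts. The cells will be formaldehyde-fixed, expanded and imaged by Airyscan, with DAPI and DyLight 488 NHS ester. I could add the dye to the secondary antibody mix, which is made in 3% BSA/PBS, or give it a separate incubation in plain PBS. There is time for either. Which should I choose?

My instinct is to keep an amine-reactive dye away from spare protein. But that assumes the diluent affects only how much label I get, when it can also change which parts of a specimen stand out.

For this dye the difference is an observation without an explanation. Plain PBS favours protein-dense organelles, while 3% BSA outlines the red cell, parasite and nuclear membranes. The separate incubation would lose me the rims I need, leaving neighbouring nuclei more likely to fuse in the model.

So the dye goes into the antibody mix, at 10 µg/mL for 2.5 hours at room temperature in the dark. After washing and re-expansion, I'll collect stacks at 0.2–0.3 µm spacing and subtract the NHS channel from DAPI. I'll check that nuclear interiors remain intact, threshold automatically, and inspect the surfaces for merges and splits.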